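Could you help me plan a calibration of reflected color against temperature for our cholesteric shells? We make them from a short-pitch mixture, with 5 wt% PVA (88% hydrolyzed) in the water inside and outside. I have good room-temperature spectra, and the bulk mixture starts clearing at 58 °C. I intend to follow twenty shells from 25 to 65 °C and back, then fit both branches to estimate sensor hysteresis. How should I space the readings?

Settle the peak temperature first, because you may have no shells for the cooling branch. With 5 wt% of 80–89% hydrolyzed PVA, shells can survive clearing yet burst within seconds of turning cholesteric again.

For the calibration, keep your PVA, anneal the shells and turn around at about 54 °C. Readings every 2 K are a reasonable start. This range also avoids the anchoring change roughly 1.5 K below clearing, which creates focal conic domains and disturbs the reflection.

If the sensor must withstand 65 °C, remake it with 5 wt% of 99+% hydrolyzed PVA (85–124 kg/mol) in both aqueous phases, dissolved at 90–95 °C. Expect these shells to stay tangentially anchored up to clearing and to survive cooling. However, they return with randomly oriented helices that reorganize very slowly, so your apparent hysteresis would include lost alignment. Calibrate only shells that have never cleared.

The evidence on survival is qualitative and limited to one mixture family. Run a small sample through any planned excursion, filming the cooling and counting intact shells before and after.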